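If some heat is useful, is more better? Fluorine can be measured by forming gallium fluoride in a furnace and reading its light absorption. Once that molecule forms efficiently, further heating lets calcium depress the reading, probably by competing for the fluorine.

Heat also disappoints when doxorubicin is drawn into surfactant vesicles by a salt gradient. Less is trapped at 60 °C than at room temperature, probably because the gradient leaks away. For different reasons, each process has a best setting that is easy to pass.

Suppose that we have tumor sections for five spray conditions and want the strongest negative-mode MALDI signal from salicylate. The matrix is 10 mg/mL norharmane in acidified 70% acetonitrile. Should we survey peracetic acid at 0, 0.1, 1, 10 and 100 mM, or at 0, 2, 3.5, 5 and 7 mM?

Both designs vary the force of a treatment, and if its effect turns from help to harm, long strides can cross the summit unseen. Oxidant here replaces temperature, and ion intensity replaces absorbance or trapped drug. The broad survey would suggest leaving the additive out, since 1 mM achieves little and 10 mM already lowers signal.

This matrix happens to benefit only in a narrow region around 5 mM, so take the second design. Spray over triplicate dried spots of 1 mM salicylate on untreated tumor, and compare m/z 137.02 with the control. Inspect the crystals on those sections, because their size probably contributes to the response. Choose a clear gain with small, uniform crystals.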